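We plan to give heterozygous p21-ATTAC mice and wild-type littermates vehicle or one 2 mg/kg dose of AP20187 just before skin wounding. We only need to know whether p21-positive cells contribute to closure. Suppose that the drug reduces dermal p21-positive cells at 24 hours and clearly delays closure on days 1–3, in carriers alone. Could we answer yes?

Ablation can leave survivors whose work conceals what their population does. Here that is plausible, since your dose can delay healing in homozygotes yet fail in heterozygotes, probably from too little caspase. Reports are mixed, so each colony needs the depletion check you've included.

However, survivors mislead by shrinking an effect. They would undermine a null result, which would call for homozygotes, or an estimate of the full contribution. They cannot create the delay you describe, and your wild types control for the drug itself.

So yes, you could conclude that p21-positive cells contribute, with the depleted dermal cells the likeliest candidates. Go ahead with these mice, dosing at wounding and measuring over the first three days as planned.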